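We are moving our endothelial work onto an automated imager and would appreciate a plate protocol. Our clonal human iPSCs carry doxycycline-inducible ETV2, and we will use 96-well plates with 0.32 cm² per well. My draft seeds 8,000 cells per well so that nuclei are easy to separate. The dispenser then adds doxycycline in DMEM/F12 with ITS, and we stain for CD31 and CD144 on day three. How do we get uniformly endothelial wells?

Running that draft could make a good clone look like a poor converter. ITS supplies insulin, which lowers purity during ETV2-only induction, and your seeding is far too sparse. Changing the plate and the reader removes neither problem.

1. Load the dispenser with plain DMEM/F12 containing 1 µg/mL doxycycline when you are ready to induce, flushing out any previous medium. Omit ITS, standard B-27, serum and growth factors. Do not substitute Advanced DMEM/F12, which contains insulin and can leave only about a third of cells double-positive. Even mTeSR falls short of plain medium.

2. The day before induction, seed single cells on Matrigel in mTeSR with 10 µM Y-27632. Start at 64,000 per well, which is 200,000 per cm². Include wells at 32,000 and 96,000.

3. After 24 hours, image the wells to confirm near confluence. Rinse gently to remove the mTeSR, since residual liquid carries insulin, and dispense the induction medium.

4. Renew that medium at 24 and 48 hours. Cell numbers will fall, so do not respond to some loss by adding supplements.

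5. At 72 hours, fix and stain the imaging wells. Look for continuous cobblestones across the whole well, since colony-like aggregates suggest unconverted cells.

6. Harvest parallel, unfixed wells with Accutase, count viable cells and measure both markers by flow cytometry. Aim for over 95% double-positive cells, and use this result to check the imager's scoring of crowded fields.

7. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Expect a value below one.

These conditions rest on few cell lines, and I have scaled them to your plate by area. Compare the three densities over three independent runs before fixing acceptance limits. If purity disappoints, check the medium formulation and starting confluence first. Uniform staining alone will not show that the cells are mature.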